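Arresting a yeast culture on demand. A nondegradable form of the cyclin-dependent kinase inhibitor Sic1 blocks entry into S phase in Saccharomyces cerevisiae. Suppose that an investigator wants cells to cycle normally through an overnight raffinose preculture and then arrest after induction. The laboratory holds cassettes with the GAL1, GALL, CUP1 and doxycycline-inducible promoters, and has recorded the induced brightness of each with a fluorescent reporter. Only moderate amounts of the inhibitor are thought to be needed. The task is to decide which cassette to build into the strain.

The induced and uninduced outputs of a promoter are separate properties, and one cannot be scaled from the other. A deletion that reduces activation may remove the means of repression as well. Thus GALL reaches only about 2% of induced GAL1, yet has the higher basal activity in raffinose. The likely explanation is that full inhibition of Gal4 by Gal80 requires two neighbouring Gal4 sites, of which GALL keeps one. In glucose, additional repression by Mig1 makes both promoters appear silent.

Selecting the weakest cassette could therefore slow the preculture and favour cells that have lost the inhibitor. Changing inducer is no guarantee either, as a doxycycline system can leak around 1% of induced GAL1, and CUP1 more. Single-copy, full-length GAL1 is the best starting point. Because rankings can shift with strain and construct, the choice is confirmed as follows.

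Each promoter is placed upstream of the same fluorescent protein, without a degron, and integrated as a verified single copy. A stable protein accumulates enough to expose weak transcription. Steady-state fluorescence is then recorded in every preinduction medium, most importantly raffinose, alongside reporter-free cells grown identically. For each medium,

leak = (uninduced signal − autofluorescence) / (fully induced GAL1 signal − autofluorescence in galactose).

Induction and shutoff are next followed in individual cells with a destabilized reporter. The preferred promoter is the tightest one with adequate speed, strength and uniformity. GALL is also a poor candidate for sustained arrest, since its output fluctuates and falls after about an hour and a half. Excess output from GAL1 is better addressed by testing a shorter pulse or a destabilized protein.

The finished strain is maintained on glucose and tested functionally. The fraction of arrested cells is scored after raffinose growth and in an uninduced control at the last time point. An unacceptable fraction calls for less time in raffinose or a second layer of control over the inhibitor.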